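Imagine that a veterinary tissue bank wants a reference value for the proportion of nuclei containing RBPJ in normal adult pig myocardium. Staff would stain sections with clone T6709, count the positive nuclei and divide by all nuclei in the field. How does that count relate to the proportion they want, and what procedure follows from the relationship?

A quick count could badly underestimate the proportion. Ignoring background, stained fraction = RBPJ-containing fraction × detection probability. For T6709 in resting mouse heart, that probability approaches zero, and injury brings strong staining while total-RBPJ staining barely shifts. I suspect the clone recognizes the Notch-activated complex.

Pig tissue need not match, and even laboratories differ, so check detection directly. Stain neighbouring normal sections with T6709 and a pig-reactive total-RBPJ antibody, including no-primary controls. Take the reference value from the total-RBPJ count unless T6709 labels those cells clearly and specifically too.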